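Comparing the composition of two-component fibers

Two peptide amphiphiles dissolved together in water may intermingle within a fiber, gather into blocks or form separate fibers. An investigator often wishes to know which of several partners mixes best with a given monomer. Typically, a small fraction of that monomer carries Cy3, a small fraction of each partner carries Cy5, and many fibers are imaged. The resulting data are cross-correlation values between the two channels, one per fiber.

These values describe only the labeled samples. Interchanging the dyes can alter their mean and distribution, even at 5 mol% with attachment distant from the β-sheet segment. Uniform labeling therefore does not guarantee that bias cancels. Because no general magnitude is established, every pair should be imaged in both assignments. An imaging order is rejected if the interchange rearranges it or produces shifts comparable to the differences among pairs.

Ranking rests on two label-free measurements, made where circular dichroism near 220 nm has plateaued during titration. The first is the deviation θmix − [xθA + (1 − x)θB] at fixed total concentration, where x is the mole fraction of A and θA and θB are the pure signals. Deviations exceeding replicate error suggest mixing.

The second is hydrogen/deuterium exchange. Equimolar and pure fibers are diluted 100-fold into D2O, where they must persist, and each monomer is followed separately by mass spectrometry for minutes to days. Mixed monomers converge kinetically, whereas segregated ones remain distinct. Agreement between the measurements supports a qualitative order but supplies no block lengths.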